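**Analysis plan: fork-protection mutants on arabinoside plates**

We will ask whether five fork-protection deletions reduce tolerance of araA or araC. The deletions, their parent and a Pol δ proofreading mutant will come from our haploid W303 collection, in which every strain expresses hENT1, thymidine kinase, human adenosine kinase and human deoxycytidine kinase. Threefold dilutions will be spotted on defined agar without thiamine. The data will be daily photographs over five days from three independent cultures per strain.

The strains will be used as they stand. Omitting the transporter saves a foreign gene when a panel is being built from scratch, because adenosine kinase and deoxycytidine kinase suffice for sensitisation. This collection already has all four genes, so rebuilding would contribute nothing to our question.

Each drug will be tested at 10 μM, where loss of Pol δ proofreading strongly sensitises this background. Plates at 20 and 50 μM will be included to look for weaker effects, and all plates will contain equal DMSO.

For each culture, we will count the dilution spots that grow on DMSO alone and subtract the number that grow on drug. That loss will be compared with the parent's loss on the same plates, with day three as the main time point and the proofreading mutant as the positive control. Both activating kinases will be blotted, since expression differences can imitate a replication defect. Gemcitabine, which inhibits proofreading mutants and their parent alike in this background, will serve as the specificity control.

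We will call a deletion sensitive if it loses more spots than the parent in all three cultures at comparable kinase levels.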